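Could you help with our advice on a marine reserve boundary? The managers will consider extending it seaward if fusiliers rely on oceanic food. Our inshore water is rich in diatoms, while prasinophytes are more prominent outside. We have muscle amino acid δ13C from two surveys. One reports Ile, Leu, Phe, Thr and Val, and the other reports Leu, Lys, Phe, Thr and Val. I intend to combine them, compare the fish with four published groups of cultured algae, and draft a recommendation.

Algae imprint carbon isotope patterns on essential amino acids as they synthesise them, and these pass through zooplankton into fish with little alteration. Two algal groups may differ usefully in only one part of that pattern. For diatoms and prasinophytes, that part is isoleucine.

Your first survey lacks only Lys and should still resolve all four groups. Your second will probably confuse the two that bear on the boundary. Combining them on shared columns would strip Ile from both, so I would proceed this way.

1. Keep the surveys separate. For each panel, express fish and culture values as deviations from their own sample mean, then discard one redundant column.
2. Build discriminant classifiers from the cultures for both panels and for all six amino acids. Compare held-out mistakes between diatoms and prasinophytes, since my expectation draws on a single library.
3. Assign fish only where that pair separates. Otherwise, reanalyse tissue for Ile or pool the pair, recognising that pooled labels cannot distinguish inshore from oceanic food.
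4. Check that fish lie near the cultures, and tell managers that matches show resemblance without quantifying dependence.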